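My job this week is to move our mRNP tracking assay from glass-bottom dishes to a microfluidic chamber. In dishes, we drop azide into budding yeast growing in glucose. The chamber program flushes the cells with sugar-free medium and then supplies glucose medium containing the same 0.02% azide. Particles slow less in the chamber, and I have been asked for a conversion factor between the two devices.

Data like these arise when a flow program slips in a sugar-free wash that the dish protocol lacks. Washed yeast can show about half the slowing of yeast dosed directly, perhaps because their cytosol acidifies less. A conversion factor would blame the hardware for what may be a different treatment. I will run the chamber with and without the flush, alongside dishes, keeping dose, exposure time and medium pH fixed. Each gets an azide-free control and a calibrated pHluorin reading. This will show whether a flush acts like a centrifuge wash, which is uncertain. Then I will fix one delivery for both devices.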